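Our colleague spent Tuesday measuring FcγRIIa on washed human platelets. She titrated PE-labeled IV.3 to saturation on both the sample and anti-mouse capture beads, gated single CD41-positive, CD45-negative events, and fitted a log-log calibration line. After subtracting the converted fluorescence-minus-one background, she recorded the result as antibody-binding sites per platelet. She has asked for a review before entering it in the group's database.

A hasty review would wrongly reject this count as inflated by FcγRIIb. Saturating IV.3 can bind that receptor, so cells carrying it, such as basophils, need unlabeled aglycosylated 2B6 added beforehand in every measurement tube. However, she measured platelets, which lack FcγRIIb, and her gate excludes leukocytes. There is nothing for 2B6 to block, and she can enter the result as it stands. Reports of the cross-reaction are mixed, so if she later studies leukocytes, she should check it by staining B cells with and without 2B6.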